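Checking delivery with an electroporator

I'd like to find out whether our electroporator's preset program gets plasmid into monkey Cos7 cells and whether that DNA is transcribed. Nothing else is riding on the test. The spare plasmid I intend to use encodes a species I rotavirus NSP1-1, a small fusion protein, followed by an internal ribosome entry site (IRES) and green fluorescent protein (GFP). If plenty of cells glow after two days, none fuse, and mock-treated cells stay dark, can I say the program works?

Best answer: An IRES lets GFP be translated separately from the gene ahead of it, so green cells demonstrate plasmid uptake and transcription without demonstrating that the first protein is active. Those two things are exactly what you want to know.

The distinction matters when someone uses unfused green cells to reject a candidate fusion protein. In human 293T cells, two species I NSP1-1 proteins cause weak fusion on their own at 18 hours, but none that can be detected from IRES-GFP plasmids at about 48 hours. The reason has not been pinned down. Anyone judging protein activity should retest such a negative beside the untagged gene alone, at both times and with controls.

You are judging delivery. Even if your Cos7 cells made too little fusion protein, or formed small fused cells and then lost them, the plasmid would still have had to enter and be transcribed for them to glow. Dark mock-treated cells rule out background fluorescence. Record the program as working and go on using it.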